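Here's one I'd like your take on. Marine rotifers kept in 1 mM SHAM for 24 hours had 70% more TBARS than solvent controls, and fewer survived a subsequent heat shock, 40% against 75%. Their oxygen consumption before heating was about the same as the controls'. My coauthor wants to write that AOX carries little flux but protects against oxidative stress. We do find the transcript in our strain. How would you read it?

I'd read it as showing that SHAM stresses rotifers, with AOX's role still open. A day at 1 mM can inhibit peroxidases and other metalloenzymes and chelate iron, so general toxicity could explain both results. The transcript shows only that the gene is expressed.

Unchanged oxygen consumption doesn't establish low flux either. The cytochrome pathway can take up diverted electrons, and in intact animals SHAM can stimulate other oxygen uptake, hiding any AOX inhibition. That may not happen in rotifers at 1 mM, so check for a rise across a range of SHAM doses. Your coauthor could be right, but neither half of the sentence follows yet.

I'd first look for AOX capacity by adding 1 mM KCN and titrating SHAM from 0.03 to 1 mM. Measure the drop from the KCN rate, which may itself exceed the control's. Then repeat the heat shock at the lowest effective dose, with only an hour's pretreatment and unheated controls scored for swimming and survival. Run n-propyl gallate alongside at roughly 10 to 100 µM. It is an antioxidant, so reduced survival would be persuasive, whereas no effect would be ambiguous. If both sensitise at doses that just block AOX, you have a case, ideally confirmed by RNAi. If harm needs 1 mM for a day, toxicity is likelier. Spike SHAM into control homogenate too, to exclude TBARS interference.

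If you're submitting now, I'd write: "SHAM increased TBARS and reduced heat tolerance without detectably altering oxygen consumption, consistent with a protective role for AOX, although off-target effects cannot be excluded."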